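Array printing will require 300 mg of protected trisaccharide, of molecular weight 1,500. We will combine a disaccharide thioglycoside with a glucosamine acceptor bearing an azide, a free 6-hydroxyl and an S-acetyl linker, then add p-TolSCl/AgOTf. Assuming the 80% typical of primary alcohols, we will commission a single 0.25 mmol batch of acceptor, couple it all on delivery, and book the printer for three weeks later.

The arithmetic is right, but the yield is borrowed from substrates that give the activator only one place to react. Where the other partner offers a similar site, the reagent may act there too, and typical yields cease to be a guide.

In this proposal a sulfur-seeking promoter, intended for the thioglycoside, will also encounter the linker's thioester. Such premixed couplings can yield next to nothing, probably because the thioester is attacked. Your estimate is therefore likely to be far too high, and you risk losing both the whole batch and the printing slot. Ordering more acceptor would not correct the cause.

Revise the procedure first, so that the promoter is consumed before the acceptor goes in. Activate the donor alone in dry dichloromethane at −78 °C, using 3 equivalents of AgOTf and no more than 1.0 of p-TolSCl. After TLC confirms that the donor is gone, add 0.9 equivalent of acceptor and warm to −20 °C over an hour.

Then revise the order. Preactivation can deliver about 70%, but experience is narrow, so use 50% for an untested pair. Your 0.20 mmol of product then requires 0.40 mmol of acceptor and about 0.44 mmol of donor, plus enough of each for a pilot. Schedule that pilot before the main run, check its product by mass and by the S-acetyl signal near 2.3 ppm, and recalculate from its isolated yield before confirming the printer booking.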